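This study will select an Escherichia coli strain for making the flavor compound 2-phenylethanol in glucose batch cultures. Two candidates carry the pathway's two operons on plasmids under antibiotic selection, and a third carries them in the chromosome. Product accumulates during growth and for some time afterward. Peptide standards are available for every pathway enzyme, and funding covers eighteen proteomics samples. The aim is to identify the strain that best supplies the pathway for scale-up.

The primary comparison will be enzyme abundance in early stationary phase. Exponential samples are reproducible, but strains that start alike can diverge, and plasmid expression can fall despite selection. We will treat late changes as potential reasons for differences in production.

1. A pilot will record density, pH and product for each strain in the intended vessels, locating each plateau separately.

2. Three independent cultures per strain will be sampled in early exponential phase and on entering stationary phase, before density falls. Glucose and aeration will be maintained so that starvation does not set the timing. If funding shrinks, we will keep the later harvest, accepting that it alone cannot distinguish fading from consistently weak expression.

3. The pH regime will be identical. Antibiotic exposure will be matched where resistance permits, and any mismatch will be reported as a confound.

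4. Samples of 15–50 mL, larger for thinner cultures, will be chilled, pelleted at 4,000 × g for 10 minutes at 4 °C, and stored at −80 °C. Supernatants will be saved for product analysis.

5. Enzymes will be quantified against peptide standards in nanograms per microgram of soluble protein. We will report pathway and operon sums, so that one weak operon remains visible. A native central metabolic enzyme will serve as a benchmark, without being presumed constant.

6. Retention will be calculated for each culture as late abundance divided by early abundance. Values clearly below one will indicate fading. Low expression will prompt tests for plasmid loss and deletions.

7. The late ranking will be checked against final titers, which will decide any conflict. A plasmid design destined for integration will be compared again afterward.

The rationale rests on limited, correlative evidence from gas-fed clostridia. We will check whether it transfers by asking which harvest better matches the titer ranking.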